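Shine pulses of light for two weeks on brain organoids carrying a light-driven enzyme that makes cAMP, and you can change their cells' fate. You might expect this to work only with the enzyme in cilia, but the cytosolic control works too, possibly because sustained production swamps the separation between compartments.

Now take a fluorescent reporter built to be destroyed unless a partner RNA shields it. Express it too strongly and cells glow without the RNA, probably because synthesis outruns disposal. In both cases, plenty erases a distinction.

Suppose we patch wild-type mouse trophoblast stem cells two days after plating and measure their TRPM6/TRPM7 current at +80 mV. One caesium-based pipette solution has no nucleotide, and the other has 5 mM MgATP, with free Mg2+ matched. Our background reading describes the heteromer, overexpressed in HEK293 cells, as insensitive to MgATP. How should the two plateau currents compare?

Notice where our expectation comes from: cells making far more of a protein than ours do. Controls that operate at ordinary abundance can vanish from view there. The channel corresponds to the enzyme or reporter, and inhibition by MgATP to the lost distinction. Predict equal currents, and you will guess about threefold too high.

The analogy supplies neither that number nor a mechanism. A mixture of homomers and heteromers in native cells could be responsible, but nobody knows.

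What we do know is that native TRPM6 only about doubles the IC50, from 1.5 to 3.2 mM. So predict the remaining fraction as 1/(1 + ([MgATP]/3.2)^1.8), with MgATP in mM. Expect about 30% at 5 mM, and check by alternating the two solutions, reading each cell at around 400 seconds.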